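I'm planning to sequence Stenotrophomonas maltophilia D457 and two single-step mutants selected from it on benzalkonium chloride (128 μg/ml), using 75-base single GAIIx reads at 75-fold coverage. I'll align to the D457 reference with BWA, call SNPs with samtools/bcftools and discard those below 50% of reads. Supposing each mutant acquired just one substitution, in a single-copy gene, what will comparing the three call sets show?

The first thing I notice is that single 75-base reads won't map uniquely within rRNA operons or repeated insertion sequences, so a mutation there could be missed. But you're supposing a substitution in a single-copy gene, where that length is ample. At 75-fold coverage, even a fairly GC-rich stretch with reduced depth should have dozens of reads. In a haploid clone, nearly all of them will carry the new base, comfortably above your 50% cutoff, while scattered sequencing errors will fall far below it.

Your D457 stock may also differ from the published reference at a few positions, but those calls should appear in all three sets, and sequencing the parent lets you subtract them.

So I'd expect a small shared background, possibly empty, plus one additional SNP in each mutant, at close to 100% of reads, where the parent has the original base. The mutants could carry the same substitution, different ones in the same gene, or changes in different genes. Each will be that mutant's candidate for benzalkonium resistance.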